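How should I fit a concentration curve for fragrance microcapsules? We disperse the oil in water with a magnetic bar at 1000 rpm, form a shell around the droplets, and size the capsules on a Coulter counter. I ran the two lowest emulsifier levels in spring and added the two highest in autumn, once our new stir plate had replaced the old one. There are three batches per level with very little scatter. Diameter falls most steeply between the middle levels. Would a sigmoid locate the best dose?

Remake at least one spring formulation on the new plate before fitting any curve. Choose the second emulsifier level, prepare three independent batches, and keep the original vessel and bar.

Your steepest drop sits exactly where the equipment changed. The capsules inherit their size from stirred droplets, and a different model at 1000 rpm may alter that size by roughly a third. A sigmoid would treat such a step as chemistry. Low scatter offers no protection, as all batches from a plate carry its offset. Nor can you dismiss the possibility by calculating how wrong the speed would have to be, because the displayed speed doesn't fully describe mixing.

If the remade capsules shift toward the autumn sizes, emulsifier wasn't the whole explanation. Ideally, complete all four levels on the new plate and fit those alone. If both plates will stay in use, run every level on each and fit log(batch mean diameter) = level + plate + interaction.

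Don't simply rescale the spring values. Such offsets are sparsely documented, and yours could go either way.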